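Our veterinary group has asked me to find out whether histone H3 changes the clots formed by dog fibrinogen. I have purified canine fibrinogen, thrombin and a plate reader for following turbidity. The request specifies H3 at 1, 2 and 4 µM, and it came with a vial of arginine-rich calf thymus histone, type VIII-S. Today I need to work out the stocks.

My first instinct is to multiply 4 µM by 15.3 kDa and make the top dose 61.2 mg/L. That only works if the powder is all H3. By tryptic LC-MS/MS, this material appears to be chiefly H4 and H2 variants, with H3 a minor ingredient. I would be underdosing H3 while adding other proteins that could change the clot. I'll order recombinant H3 and apply my arithmetic to that.

The vial can supply a separate series on core histones together. I'll express those doses in mg/L and write "mixed core histones" and the lot number on the plate map.

Nobody has established how much lots differ, so ours needs checking. I'll request LC-MS/MS with variants pooled into families and each shared peptide counted once. I'll also run a quantitative immunoblot against purified standards, since H3's short tryptic peptides can make it look scarcer than it is.

Could the dog clots themselves tell me what is in the vial? They couldn't, because this fraction has no dependable turbidity or fiber thickness signature.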